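ATG2A spans the gap between two membranes, holding them together while lipids pass along it. Some "transfer-deficient" mutants also lose their grip. Their failure to rescue cells therefore doesn't prove that transfer is essential.

In fly motor neurons, long-term RNA interference against one release gene can lower a partner nearly as much as targeting that partner directly, possibly through joint regulation. The mechanisms differ, but both experiments remove more than their labels admit.

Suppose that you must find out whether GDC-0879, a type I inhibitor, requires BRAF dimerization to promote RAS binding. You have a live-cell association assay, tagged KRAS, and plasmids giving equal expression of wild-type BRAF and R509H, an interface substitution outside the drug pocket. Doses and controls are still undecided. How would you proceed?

Start by listing what the perturbation has to leave untouched.

| Tool | Intended loss | Also at risk |
|---|---|---|
| ATG2A mutant | Lipid transfer | Tethering |
| RNA interference | One protein | Its partners |
| R509H | Dimerization | Drug binding |

Ignoring the last column exaggerates the importance of the middle one. For BRAF, an underoccupied mutant would pass for evidence that dimers are required.

Despite its position, R509H weakens type I inhibitor binding about four- to sevenfold. Measure your compound's affinity for both purified kinase domains first, and choose doses that cover the weaker binder. Follow dimers and RAS association across those doses, comparing raw amplitudes as well as midpoints. Claim dependence only if both disappear at comparable cellular occupancy.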